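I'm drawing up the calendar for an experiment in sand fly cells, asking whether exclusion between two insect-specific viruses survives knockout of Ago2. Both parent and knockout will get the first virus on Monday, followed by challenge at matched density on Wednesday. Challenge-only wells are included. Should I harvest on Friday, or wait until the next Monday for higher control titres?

Waiting also stretches the first exposure from four days to seven. Harm accumulates, so a later endpoint can show a bigger effect simply because the cells are failing. Fly neurobiologists face this when they silence neurons with a toxin: prolonged, strong expression risks wrecking the axons they mean to measure.

Your knockout is the likely casualty. In mosquito cells without RNA interference, normally harmless infections can begin doing damage around days three to four and be severe by seven, probably creating much of the apparent exclusion. Should sand fly cells follow suit, you could wrongly decide that exclusion survives without Ago2.

Even Friday isn't known to be safe, so book a pilot week. Give each line the first virus alone, and compare it with its mock by microscopy and MTT on days two, four and seven. Your density matching and challenge-only wells cannot detect this problem. Choose a harvest at which the challenger is measurable and both lines are comparably healthy. If none exists, this comparison cannot tell you whether Ago2 is needed.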